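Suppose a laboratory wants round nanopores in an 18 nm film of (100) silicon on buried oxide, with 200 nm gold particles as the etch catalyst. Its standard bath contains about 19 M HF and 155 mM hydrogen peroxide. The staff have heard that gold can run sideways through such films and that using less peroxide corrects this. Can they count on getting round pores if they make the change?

Yes, provided they go down to about 20 mM and hold HF near 19 M. At 155 mM, these particles travel along the film despite the large excess of HF, cutting slits under 10 nm wide and up to several micrometers long. At 20 mM, they detach and consistently leave round pores about 4–5 nm across. A partial reduction to 40 or 80 mM is unreliable.

Prepare fresh water, 49% HF and 30% H2O2 at 160:320:1 by volume. The benefit could come from either the peroxide concentration or its ratio to HF, and these proportions preserve both. Use full HF precautions, since a small skin exposure can kill. Tape the backside, apply 20 µL to a 5 × 7.5 mm chip, and etch for 60 seconds.

In SEM fields several micrometers wide, locate pores by their circular oxide undercuts, about 200–300 nm across. Some pores will still have tracks beside them, which does not mean that the bath has failed. This laboratory should adopt 160:320:1 from its first chip.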